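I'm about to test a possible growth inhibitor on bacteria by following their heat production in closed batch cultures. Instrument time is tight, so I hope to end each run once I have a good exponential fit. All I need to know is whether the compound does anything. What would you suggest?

Spend your time on fewer, complete runs. Normal early growth can precede suppressed metabolism, as happens with uranyl in one Lactococcus lactis strain. Your compound needs its own check.

Follow vehicle and two doses spanning your range, in triplicate from one inoculum, until heat flow nearly vanishes. Subtract cell-free blanks and overlay heat flow versus cumulative heat, checking lag against time. Shorten future runs at those doses in that medium only if the curves agree or scale by a single factor. Otherwise, keep running to completion and report every phase.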